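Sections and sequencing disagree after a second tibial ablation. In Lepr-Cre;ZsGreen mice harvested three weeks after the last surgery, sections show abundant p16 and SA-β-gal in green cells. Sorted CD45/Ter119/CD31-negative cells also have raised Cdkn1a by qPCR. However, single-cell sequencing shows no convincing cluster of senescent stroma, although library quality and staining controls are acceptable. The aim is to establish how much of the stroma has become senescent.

Likely cause: The stained cells are mostly adipocytes descended from labeled stroma. They remain green in sections but largely float away or rupture during cell preparation. Sequencing can therefore miss them, while Cdkn1a can still rise in the mixed population that survives sorting. Neither assay identifies the cells on the slide.

Remedy: Return to the tissue.

1. Stain for perilipin and LepR alongside each marker, using neighboring sections if channels run out.
2. Assign nuclei in three dimensions, since an adipocyte's flattened nucleus easily passes for a stromal one.
3. Tally green adipocytes, green perilipin-negative LepR-positive stroma, and remaining green cells separately. Record all cells (N) and positives (P) per marrow area.
4. Calculate each type's rate, P/N, and share, P/ΣP, for each mouse.
5. Compare N and rates with controls within each sex.

Interpretation: A dominant adipocyte share means the markers should be reported as mainly adipocytic. A senescent stromal minority remains possible, but claiming an increase requires a raised stromal rate. Support for this pattern comes from one injury model, so rely on your own proportions.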